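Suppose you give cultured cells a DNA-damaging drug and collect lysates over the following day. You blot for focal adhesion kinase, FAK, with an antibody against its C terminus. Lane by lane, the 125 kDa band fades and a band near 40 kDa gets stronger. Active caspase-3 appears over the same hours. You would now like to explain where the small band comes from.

Most people would start mutating caspase sites. But DNA damage can also switch on an internal promoter that makes FRNK, a 40 kDa protein identical to FAK's C-terminal end, while FAK is lost separately. The blot looks the same either way, even with caspases active. So first ask whether the small band needs the large one. Treat cells in which an upstream exon disruption removes FAK but spares the FRNK transcription unit. If the band still appears, it cannot be a piece of FAK, and no cleavage-site mutation will remove it.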